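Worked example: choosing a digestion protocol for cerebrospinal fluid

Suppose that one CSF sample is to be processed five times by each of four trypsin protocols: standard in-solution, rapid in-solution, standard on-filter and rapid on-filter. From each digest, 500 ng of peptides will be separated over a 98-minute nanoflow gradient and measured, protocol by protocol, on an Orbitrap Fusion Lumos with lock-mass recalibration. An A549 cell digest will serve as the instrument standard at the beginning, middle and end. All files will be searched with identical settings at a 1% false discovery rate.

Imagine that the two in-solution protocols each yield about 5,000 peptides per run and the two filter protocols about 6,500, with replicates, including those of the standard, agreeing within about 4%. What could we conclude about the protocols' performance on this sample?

Your readout counts peptides that ionise, get selected for fragmentation and match a sequence, so it responds to instrument condition as well as to the digest. Because you run protocol by protocol, drift could masquerade as a protocol effect. If the protocols were really equivalent, though, sensitivity would have to shift by about 30%, and you would see that in the A549 standard or as trends within blocks. Both agree within about 4%, so drift is an implausible explanation.

Incomplete digestion can also raise the count, by producing overlapping missed-cleavage peptides from the same proteins. It would have to supply about 1,500 extra sequences in both filter protocols, yet rapid and standard digestion agree within each format, which argues against digestion completeness being the main driver. Missed-cleavage rates and protein counts from the existing searches will show whether the gain also broadens protein coverage.

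Finally, salts and other small molecules in CSF can hide peptide signal, and filters wash them away. If that contributes, it is a real advantage of the protocol. False matches, at roughly 50 to 65 per run, are far too few to matter.

You can conclude that, on this sample and at equal peptide load, the filter protocols reproducibly identify about 30% more peptides, and that the rapid versions cost no appreciable depth. Rapid on-filter digestion is the sensible choice if identifications and time are your priorities. Total peptide recovery and quantitative accuracy are separate questions that these counts do not measure.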